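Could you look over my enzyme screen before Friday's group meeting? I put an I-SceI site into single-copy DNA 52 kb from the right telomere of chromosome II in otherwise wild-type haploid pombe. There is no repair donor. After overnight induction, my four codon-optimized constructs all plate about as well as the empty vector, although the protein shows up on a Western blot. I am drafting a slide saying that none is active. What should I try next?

That slide could label efficient enzymes inactive. If everything beyond your site is dispensable, nearly all cut cells can survive by degrading roughly 20 kb inward to a repeat that recombines to supply a new end. Evidence covers only one locus, so check early cutting by quantitative PCR across your site, normalized to an uncut locus.

Then move the target to lys1, checking for essential genes on both sides and no nearby flanking direct repeats. Confirm killing, and rank by induced over uninduced colony counts, normalized to a no-site control. Lower survival then means more activity.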